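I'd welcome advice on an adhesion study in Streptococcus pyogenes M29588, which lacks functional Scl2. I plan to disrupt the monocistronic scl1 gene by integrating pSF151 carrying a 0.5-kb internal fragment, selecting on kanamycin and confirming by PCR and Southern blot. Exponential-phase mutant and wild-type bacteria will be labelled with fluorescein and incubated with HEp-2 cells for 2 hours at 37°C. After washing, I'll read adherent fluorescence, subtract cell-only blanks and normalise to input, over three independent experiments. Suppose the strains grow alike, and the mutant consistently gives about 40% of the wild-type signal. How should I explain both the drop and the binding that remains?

One possibility is that the insertion changes other adhesins. Because scl1 is monocistronic, there is no downstream gene in its transcript to silence, and the Southern blot should expose additional insertions. Scl1 is a surface protein with no expected regulatory role, and Scl2 cannot compensate in this strain. An indirect explanation would require other adhesins to lose more than half their combined activity, which is much less likely than the direct effect of removing Scl1.

A single-crossover insertion can also excise through its duplicated 0.5-kb sequence, so revertants might supply the residual binding. That would require about 40% of the inoculum to have reverted. Excision is typically rare, roughly one per thousand cells per generation or fewer, and two hours allows only about two or three doublings. With kanamycin maintained in the starter culture and similar growth rates, revertants should contribute well under 1%.

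Growth during incubation could dilute the label perhaps four- to eightfold per bacterium, but division conserves total fluorescence and affects both strains alike. Normalising to each strain's input fluorescence corrects for unequal labelling. Saturation of binding sites would tend to compress the difference between strains, so it could understate the defect but would not create it.

The drop is best explained by Scl1 being a major contributor to HEp-2 adhesion, with its loss removing about 60% of binding under these conditions. The remaining 40% most likely reflects other adhesins, such as M protein, lipoteichoic acid and whichever fibronectin-binding proteins the strain expresses, plus some nonspecific sticking that cell-only blanks do not remove. Adhesins can cooperate, so these percentages are not strictly additive shares. Restoring binding by complementation with scl1 would confirm the assignment.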